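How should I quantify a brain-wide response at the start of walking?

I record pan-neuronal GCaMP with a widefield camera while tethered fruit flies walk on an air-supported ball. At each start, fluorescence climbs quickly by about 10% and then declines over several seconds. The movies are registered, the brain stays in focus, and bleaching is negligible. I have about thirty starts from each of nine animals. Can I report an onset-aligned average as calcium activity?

Yes, the ordinary analysis suits your recordings.

That shape deserves suspicion in mice imaged through cleared skull. There, hemoglobin absorbs excitation and emission light, and running changes how much blood lies in the path. Even plain GFP can brighten and then dim, and a 405 nm reference may not correct it, so those experiments need matched GFP animals.

You are imaging flies, however. They have no red blood cells and no vessels dilating or constricting over the brain, so this source of false signal is absent. You have also dealt with movement, focus and bleaching.

Subtract the camera background and draw your regions. For each start, take F0 as the mean fluorescence during a still period just beforehand, and calculate ΔF/F = (F − F0)/F0. Align the traces to the first ball movement, average within each fly, and then average across flies. Base the confidence interval on nine animals, because starts from the same fly are not independent. Report the result as a calcium increase associated with walking onset.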